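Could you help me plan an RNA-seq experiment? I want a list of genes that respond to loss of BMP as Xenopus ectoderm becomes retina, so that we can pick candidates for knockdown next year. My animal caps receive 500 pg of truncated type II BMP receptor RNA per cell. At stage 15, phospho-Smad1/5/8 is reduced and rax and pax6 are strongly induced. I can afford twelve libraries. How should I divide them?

The standard design compares injected with uninjected caps, but it could fill your list with Activin/Nodal targets. Your receptor can suppress Smad2 before fully blocking BMP, and that combination promotes retina.

Settle the dose before sequencing. Inject 0, 30, 60, 125, 250 and 500 pg per cell in three clutches. At stage 15, blot phospho-Smad1/5/8, phospho-Smad2, both totals and a loading control. Phospho-Smad2 is faint, so load 20–75 µg of protein prepared with phosphatase inhibitors. Divide each phospho/loading ratio by its control ratio, confirming that totals are steady.

Take the strongest BMP inhibition that leaves phospho-Smad2 within control variation. There may be none, in which case change reagents or label the list as dual inhibition. Reports differ between labs, so trust your own blots.

Then sequence control, receptor, 100 µM SB431542 and both together, in triplicate. Genes that respond to SB431542 alone are poor candidates for BMP-specific regulation.

For any follow-up outside frog caps, test retinal induction with and without Activin/Nodal inhibition, since prolonged dual blockade can repress eye-field genes in adherent human embryonic stem cells.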